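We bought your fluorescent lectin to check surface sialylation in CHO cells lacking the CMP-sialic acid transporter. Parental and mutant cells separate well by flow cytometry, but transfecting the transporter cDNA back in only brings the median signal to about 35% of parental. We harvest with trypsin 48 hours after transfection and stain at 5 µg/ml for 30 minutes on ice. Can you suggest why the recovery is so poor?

The likeliest explanation is that only some of your cells are expressing the transporter. A transient transfection gives a mixture of rescued and unrescued cells, so the overall median can stay low even when rescue is complete in those that took up the plasmid. Overlay your existing histograms. A peak or shoulder near parental, with the remainder at the mutant position, points to transfection efficiency, while a single intermediate peak suggests partial recovery in most cells.

Next time, cotransfect a fluorescent marker that is spectrally separate from the lectin, at about one part marker to five parts transporter plasmid, and gate on live, single, marker-positive cells. Include parental and mutant cells given marker plus empty vector. If the gated cells approach parental, your rescue works, and you can report their median alongside the percentage rescued.

The second possibility is timing, because cells must make the transporter and then replace their existing surface glycans. Compare 48, 72 and 96 hours in the same experiment. If the signal is still climbing, or few cells are transfected, select a stable pool for about two weeks and sort it if necessary.

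If marker-positive cells plateau well below parental, look at the construct. Verify its sequence and compare an untagged version if yours is tagged, since a tag can disturb activity or Golgi targeting. Plot lectin signal against marker brightness too. A decline in the brightest cells suggests overexpression, so use less DNA or a weaker promoter.

Your staining conditions already separate the controls well, so I'd keep them. Trypsin can remove surface glycoproteins, but should affect the parental cells too, so just keep exposure brief and equal. For an independent check, stain a parallel aliquot with peanut agglutinin, which binds the unsialylated O-glycans exposed in the mutant. Rescued cells should lose that signal as they regain sialic acid.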